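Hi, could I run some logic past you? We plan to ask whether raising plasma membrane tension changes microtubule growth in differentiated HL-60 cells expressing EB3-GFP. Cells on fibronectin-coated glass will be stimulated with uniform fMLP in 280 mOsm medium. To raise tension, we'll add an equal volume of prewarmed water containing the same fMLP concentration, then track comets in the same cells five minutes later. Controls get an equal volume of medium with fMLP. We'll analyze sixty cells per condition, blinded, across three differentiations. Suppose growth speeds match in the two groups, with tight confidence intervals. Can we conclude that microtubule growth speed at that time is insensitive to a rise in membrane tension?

I'm halving the osmolarity, from 280 to 140 mOsm, so I need to work out what changes along with tension. The fMLP concentration stays constant, the water is warm, and the control reproduces the mixing. Sixty cells per condition, scored blind across three differentiations, should be adequate if the intervals account for variation between differentiations. I'll take the match as real.

An ideal osmometer would double its water volume. Allowing for solids and some regulation, I'd guess these cells swell by 30 to 60% within the first minute or so. That dilutes free tubulin by roughly 25 to 40%. Growth speed scales approximately with free tubulin concentration, so this alone could slow comets by tens of percent, as much as any tension effect I'd hope to detect. The same water also reduces crowding and viscosity, which tends to speed growth, and lowers ionic strength. These changes reach every plus end directly, while membrane tension would have to act on most of them through signalling. I can't assume they sum to zero, so a real tension effect could be hidden in the balance.

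Could five minutes remove the problem? Microtubules turn over within minutes, so depolymerization may partly replenish free tubulin, and regulatory volume decrease also acts over minutes. But I have no evidence that either is complete. If volume has recovered, tension may have fallen with it, and membrane unfolding and exocytosis can relieve tension even in a swollen cell. At five minutes, I could therefore have raised tension in an altered cytoplasm, or little remaining rise in tension at all. Tight intervals distinguish neither case from true insensitivity.

The risk of a misleading null is too large for me to claim insensitivity to tension. I can conclude only that this hypotonic shock causes no appreciable net change in growth speed at five minutes. To test tension, I'd raise it at constant osmolarity, by micropipette aspiration for instance, and confirm by tether pulling that it is elevated when I track comets.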